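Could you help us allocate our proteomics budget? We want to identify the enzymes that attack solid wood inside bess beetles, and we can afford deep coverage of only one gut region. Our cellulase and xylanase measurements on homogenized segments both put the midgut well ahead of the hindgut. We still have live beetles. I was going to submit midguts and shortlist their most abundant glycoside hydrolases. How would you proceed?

Recheck the region before paying. Most midgut activity can belong to the wall, which the peritrophic membrane separates from the wood, so your shortlist could favor enzymes that probably handle soluble fragments.

Open fresh segments and that membrane, and rinse all fluid and particles away from the tissue. Assay contents and walls separately, including enzymes extracted from the particles. Compare contents per gram of beetle, with hindgut compartments summed. The hindgut may now lead, although this is not established across species. Submit the leading region's contents, particles included, and build your shortlist from those.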